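## IAA in rich broth, none detectable in plant medium

Some Trichoderma strains known to make indole-3-acetic acid (IAA) yield none detectable by thin-layer chromatography (TLC) in liquid 0.2× Murashige and Skoog medium (MS), even with 10 mM tryptophan. Their extracts also lack clear auxin activity. In potato dextrose broth (PDB) with tryptophan, the same strains give an IAA-position spot and active extracts. Yet they stimulate Arabidopsis lateral roots on 0.2× MS agar.

Screening only in rich broth risks crediting root branching to IAA that is undetectable in your plant medium. Screening only in MS misses producers.

The medium causes the difference in detection. An effect of pH or sugar on synthesis is possible but unproven; the fungus could simply grow less.

## Where the mismatch applies

This happens in at least one strain each of T. virens and T. atroviride. Test each of yours, since some others give an IAA-position spot in MS, though only with added tryptophan. At least one yields active MS extracts without changing root architecture.

A negative liquid culture does not exclude trace or root-induced IAA on agar or in soil. However, MS-negative strains can also promote root growth through the air, across a divided plate.

## Growing and extracting

By default, assay your co-culture medium beside PDB. One workable recipe is to shake 10⁶ spores/mL for 48 h at 25°C in PDB and in 0.2× MS (0.6% sucrose, pH 7.0). Divide the mycelium into fresh medium with or without 10 mM L-tryptophan for another 48 h.

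Extract 30 mL of filtrate at pH 3 with 15 mL of ethyl acetate in darkness. Dry the organic phase and redissolve in 50 µL of ethyl acetate. Run 5 µL beside standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat at 90°C for 7 min.

## Reading the spots

Judge colour and tryptophan dependence as well as position. In MS, at least one T. virens strain gives an off-colour spot at the IAA position even without tryptophan, probably another compound.

A spot does not guarantee activity. Give DR5::GUS auxin reporter seedlings 10 µL of extract in 100 µL of MS broth for 24 h, beside solvent and IAA controls. Neither assay proves chemical identity.

## Deciding what to claim

Trust a negative only if you recover IAA spiked into co-culture medium. If cultures in that medium give a convincing spot and active extract, IAA remains a candidate, though tryptophan-fed cultures show only capacity. Otherwise, do not cite a PDB positive to explain your plant result. Either way, measure IAA in the actual co-culture by mass spectrometry before ruling it in or out.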